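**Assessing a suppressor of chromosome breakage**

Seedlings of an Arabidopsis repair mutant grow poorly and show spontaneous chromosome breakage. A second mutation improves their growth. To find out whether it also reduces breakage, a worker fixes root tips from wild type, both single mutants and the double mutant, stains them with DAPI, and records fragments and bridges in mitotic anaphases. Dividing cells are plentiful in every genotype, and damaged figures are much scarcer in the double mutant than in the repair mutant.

Such figures arise when sister chromatids move to opposite poles, leaving behind pieces that lack a centromere. Apparent integrity can mislead in meiosis I, where sisters remain joined and may conceal breaks, so meiotic rescue is judged at anaphase II or later. In mitotic anaphase, however, the sisters have already separated, and the usual scoring is sound. Divide damaged anaphases by all anaphases examined for each seedling, and compare genotypes with seedlings as replicates. A consistently lower fraction in the double mutant shows that the suppressor reduces visible breakage.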